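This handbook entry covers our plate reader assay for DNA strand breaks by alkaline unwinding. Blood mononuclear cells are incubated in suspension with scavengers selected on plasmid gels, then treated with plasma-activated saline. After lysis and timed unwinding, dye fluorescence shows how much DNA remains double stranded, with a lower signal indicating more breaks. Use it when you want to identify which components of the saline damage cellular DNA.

Simply comparing treated wells with and without scavenger confuses failed protection with scavenger-induced breaks. Carboxy-PTIO protects plasmid but can alone cause roughly 60% damage in lymphocyte comets, and unwinding also detects breaks.

1. Test each scavenger on unexposed cells under matching conditions, beside solvent, buffer and positive controls, because results vary across laboratories, cells and assays.
2. Dilute or replace any that adds breaks, since subtracting heavy background damage can fake protection.
3. Retest reduced doses on plasmid, because they must still scavenge.
4. Record the species' role as undetermined without a clean scavenger-only control, since protection could be hidden.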